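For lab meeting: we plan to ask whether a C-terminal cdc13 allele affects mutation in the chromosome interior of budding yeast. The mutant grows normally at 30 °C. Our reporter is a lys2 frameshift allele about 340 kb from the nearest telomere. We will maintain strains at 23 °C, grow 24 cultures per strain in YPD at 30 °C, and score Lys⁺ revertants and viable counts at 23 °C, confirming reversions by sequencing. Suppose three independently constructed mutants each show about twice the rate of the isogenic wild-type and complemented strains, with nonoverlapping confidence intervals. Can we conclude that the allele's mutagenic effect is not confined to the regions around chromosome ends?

We want to get from more Lys⁺ colonies to more mutations per division at an interior site, so let's start with the counting. Jackpot cultures could inflate an average, but fluctuation analysis of 24 cultures accommodates them, and three independent mutants agree. That agreement, together with complementation, also disposes of a stray background mutator. Sequencing tells us that the reading frame really was restored at lys2.

Could we have the denominator wrong? If half the mutant cells failed to form colonies, we would underestimate the population, although we should lose revertants in roughly the same proportion. Hidden death during growth could add uncounted divisions, but enough to double the apparent rate is hard to square with normal growth at 30 °C. We also score both revertants and viable cells at 23 °C.

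The most vulnerable step is treating 340 kb as beyond the chromosome end's neighbourhood. Suppose a telomere occasionally uncaps, resection runs inward, and error-prone synthesis fills in the exposed DNA. A rare, heavily mutated subpopulation could then supply our extra revertants without affecting bulk growth. But resection moves at roughly 4 kb per hour, so reaching lys2 would take about 85 hours, and even at twice that speed the cell would have to recover from nearly two days of degradation. The usual tracts, up to a few tens of kilobases, fall far short.

Damage at the ends might still act at a distance, perhaps by raising dNTP pools through checkpoint signalling or by starting rearrangements that spread inward. In either case, though, the sequence that mutates lay 340 kb inside the chromosome. Our claim concerns where mutations occur, so those mechanisms would explain it without contradicting it.

There is little risk that this is an artefact or a local subtelomeric effect. We can go ahead as planned and, given that result, conclude that the allele's mutagenic effect is not confined to chromosome ends.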